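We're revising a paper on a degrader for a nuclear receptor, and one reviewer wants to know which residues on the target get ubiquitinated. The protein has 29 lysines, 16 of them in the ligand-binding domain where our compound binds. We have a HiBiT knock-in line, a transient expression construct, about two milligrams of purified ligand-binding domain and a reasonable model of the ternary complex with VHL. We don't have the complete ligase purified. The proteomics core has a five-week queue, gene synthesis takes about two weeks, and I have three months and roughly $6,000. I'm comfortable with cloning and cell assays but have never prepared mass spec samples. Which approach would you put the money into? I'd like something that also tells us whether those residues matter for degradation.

I'd put most of the money into lysine-to-arginine mutants, with one core-run mass spec experiment in parallel. Mutants show which residues matter, while diGly mapping directly answers the reviewer. I'd skip in vitro ubiquitination, since assembling the ligase could consume your time and budget.

1. This week, book the core and ask them to handle digestion from beads or gel slices. Allow roughly $2,500 for that, $2,000 for synthesis and $1,500 for reagents, subject to quotes.

2. Order about eight constructs: all 29 lysines substituted, the 16 in the ligand-binding domain, the other 13, and four or five surface clusters of two or three lysines, prioritizing known ubiquitination sites and those facing the E2 when you extend your model to the full cullin complex. HiBiT contains lysines, so confirm key results with untagged or HA-tagged receptor.

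3. In weeks one to three, prepare the mass spec samples. Start with two or three 15 cm dishes of cells expressing tagged receptor per sample, comparing degrader and vehicle in triplicate. Give 10 µM MG132 for an hour, then degrader for one to two hours, guided by your knock-in kinetics. Lyse hot in 1% SDS, dilute tenfold and immunoprecipitate. Use chloroacetamide, because iodoacetamide can mimic diGly. Confirm a degrader-dependent ubiquitin smear before submitting, and include the material above the receptor band.

4. In weeks three to seven, measure DC50, Dmax and degradation rate for the mutants. Keep expression near endogenous levels, since excess receptor can saturate degradation. Don't rule out the ligand-binding domain if the 16- or 29-site mutant still degrades. Many substitutions in a folded domain can mask a protective one, possibly by destabilizing the fold, though how often is unknown. Compare untreated abundance with wild type, since a low level is a warning, although a normal one doesn't exclude masking.

5. In weeks eight to eleven, mutate the best mapped sites singly and together in the wild-type receptor, even if a block containing them still degraded, and restore the best candidates to any resistant background. Check that resistant mutants remain nuclear and still recruit VHL with compound, by NanoBRET or co-immunoprecipitation, since lost binding also prevents degradation.

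If mass spec coverage is poor, denaturing ubiquitin pulldowns on the mutants and add-backs are a reasonable fallback. If only the broad substitutions block degradation, and those mutants still recruit VHL, report that the lysines are redundant, which is a common and publishable answer.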